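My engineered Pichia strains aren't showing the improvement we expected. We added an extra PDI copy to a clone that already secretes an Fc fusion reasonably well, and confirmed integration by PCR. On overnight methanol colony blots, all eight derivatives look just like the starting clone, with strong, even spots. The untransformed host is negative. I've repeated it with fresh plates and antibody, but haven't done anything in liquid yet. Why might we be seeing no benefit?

Most likely the blot can't show an improvement. The parent already gives a strong spot, and overnight capture can saturate the membrane or detection, hiding even a severalfold gain.

Compare the parent and derivatives in liquid, ideally in triplicate. Grow in BMGY, resuspend in BMMY at OD600 1, feed 0.5% methanol daily, and sample at 24, 48 and 72 hours. Measure serially diluted supernatants by Fc ELISA or Protein A assay, normalized to biomass. Run reducing and nonreducing gels too, since PDI might improve dimer assembly without raising titer. For a quick first look, dot blot twofold dilutions of the 24 hour supernatants.

If the yields really are equal, consider these in order:

- Disulfide formation may not be limiting, which is plausible in a decent secretor. Blot cell lysates for Fc. Little retained product favors adding product gene copies, while substantial retention favors induction at 20 to 25 °C or trying spliced HAC1.
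- The extra PDI may be poorly expressed, since PCR only confirms integration. Compare with the parent by RT-qPCR during induction, and check the cassette or change promoter if there is no increase.
- Proteolysis may be erasing the gain. If you see free Fc or other fragments, harvest earlier and add 1% casamino acids.

Keep all eight until you have numbers, as PDI copy number may differ and more is not always better.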